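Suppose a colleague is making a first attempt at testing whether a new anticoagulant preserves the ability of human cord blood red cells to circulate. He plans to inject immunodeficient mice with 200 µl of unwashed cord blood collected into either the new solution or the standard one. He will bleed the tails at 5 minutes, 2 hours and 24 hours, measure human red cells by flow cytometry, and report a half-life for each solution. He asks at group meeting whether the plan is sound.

Most people would begin as he does, setting the first bleed to 100% and fitting a decay. That hides whatever is lost in the first 5 minutes, and it assumes that the curve only falls. In tail-tip samples from NSG mice given unwashed, leukocyte-enriched human whole blood, red cell frequencies can instead rise for 2–4 hours. The cause is unresolved, and cord blood may behave differently, but his schedule could miss such a rise and yield a misleading half-life.

The main revision is a pilot in 3–5 mice, sampled at 2, 5, 30, 120 and 240 minutes. He should examine the unnormalized curves and the events excluded by his single-cell gate. Any rise after 5 minutes calls for a tracer and blood from a second site, to separate returning cells from a sampling artifact.

He should also match red cell numbers, since equal volumes may contain unequal doses. With packed cells, half the dose can give less than a quarter of the early frequency, and normalizing leaves later differences in place.

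Because a poor anticoagulant might cause very early loss, a tracer is useful in the main comparison too. The packed cell recipe, 20 µl of washed UBI-GFP mouse red cells per 200 µl, is a starting point. Comparing human-to-tracer ratios before and after injection exposes selective loss, without establishing absolute recovery.

His report should give raw frequencies as well as relative survival, which is each frequency divided by that mouse's baseline.

The plan should proceed only after the pilot. If values fall throughout, he should keep his material and use a fixed 2-minute baseline, given the interest in early loss. If they rise, he should drop the 5-minute fit and repeat the pilot with leukoreduced packed cord cells as the first remedy to try.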